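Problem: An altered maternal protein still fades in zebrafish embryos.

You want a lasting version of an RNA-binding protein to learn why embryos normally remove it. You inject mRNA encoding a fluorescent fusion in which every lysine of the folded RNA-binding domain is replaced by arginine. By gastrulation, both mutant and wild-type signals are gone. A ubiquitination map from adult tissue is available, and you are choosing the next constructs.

Background: The fluorescence left in an embryo reflects how much protein was made and how much was lost by all routes combined. One substitution can interrupt scheduled removal while others destabilize the protein or expose it to different machinery. The embryo ends up dark either way, so the RNA-binding domain may still hold the residue you need. Injecting more embryos with that construct cannot settle this.

Remedy:

1. Return to the wild-type coding sequence and use the adult map to select candidates, including those inside this domain. Change each alone and make one small combined mutant. Keeping changes per fold low matters most.
2. Inject equal mRNA amounts and compare brightness before removal starts. Give little weight to the loss of a variant that began faint. Equal brightness still leaves masking possible.
3. Count the proportion of fluorescent cells at matched stages across independent clutches.
4. If the combination lasts, test its likeliest site separately from the rest. If no single lasts, try small combinations for redundancy.
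5. Verify localization before using the variant.

Support for masking is limited to imaging of one plant protein, and its cause is unsettled. A lasting single mutant from within your original set would establish it here.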